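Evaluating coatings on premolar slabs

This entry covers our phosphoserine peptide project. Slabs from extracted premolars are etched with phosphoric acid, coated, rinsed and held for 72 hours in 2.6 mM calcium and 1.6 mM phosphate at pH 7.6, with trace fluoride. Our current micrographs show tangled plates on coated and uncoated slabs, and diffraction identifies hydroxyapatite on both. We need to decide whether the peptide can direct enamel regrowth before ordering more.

Deposits that look alike with and without a coating may say more about the liquid than the surface. A strongly supersaturated buffer probably precipitates by itself and swamps guided growth, even with trace fluoride. Rejecting the peptide now risks a false negative.

1. Repeat in artificial saliva, recording its composition. This change matters most, because slower deposition gives a template time to act. Keep the old buffer for comparison.

2. Before committing slabs, hold each medium alone at 37 °C for a day. Sediment or rising extinction at 405 nm suggests bulk precipitation, and a later fall can mean crystallization. If it precipitates, reduce calcium, phosphate or pH and check again, since even halved concentrations may crystallize.

3. Pilot with uncoated slabs and slabs carrying unphosphorylated peptide. Choose a medium in which these gain little mineral, so that any coating effect stands out.

4. Renew the liquid daily and sample near days three and six. Surface repair takes days, although conversion in solution takes only tens of minutes.

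5. Examine cross-sections for aligned crystals continuous with the enamel. Diffraction peaks cannot settle this, because tangled hydroxyapatite gives them too.

6. Measure nanoindentation hardness to confirm repair, calculating recovery as (treated − etched)/(sound − etched). An effective coating can restore most of the loss, while controls should regain little.

7. If all groups remain disordered, revisit the medium first. If only coated slabs bear a thin ordered layer, incubate longer so that it can develop.

The evidence is limited to one peptide family in vitro, and inhibitors in artificial saliva may contribute alongside lower supersaturation. Use your pilot to adjust these starting conditions. Gels, stabilized precursors or more fluoride may permit ordered growth in concentrated media.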